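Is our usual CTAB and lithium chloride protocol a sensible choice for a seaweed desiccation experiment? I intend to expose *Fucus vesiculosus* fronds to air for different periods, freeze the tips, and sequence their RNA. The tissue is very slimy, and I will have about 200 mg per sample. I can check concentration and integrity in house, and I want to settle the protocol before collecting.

Yes, it is. The seaweeds in which CTAB is known to give up most of the obtainable RNA are the agar-producing reds *Gelidium vagum* and *Gracilariopsis longissima*. For those, guanidine lysis and a silica column give both higher yield and better integrity, for reasons that remain unresolved.

You are working on *Fucus*, a brown seaweed. Here, as in *Ascophyllum*, phenol-free CTAB with lithium chloride gives more RNA than columns, and the RNA is more intact. The advice for agar producers is therefore no reason to alter your plan.

Keep the tips frozen while grinding, lyse the powder in your CTAB buffer, and carry out the usual chloroform extraction without phenol. Precipitate with lithium chloride, wash the pellet, and dissolve it in RNase-free water. Include DNase before making libraries, then do your normal quality checks. A reasonable target is over 1 µg of clean RNA with a 28S/18S ratio of 1.0 or higher. Go ahead with CTAB for all the exposure times.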